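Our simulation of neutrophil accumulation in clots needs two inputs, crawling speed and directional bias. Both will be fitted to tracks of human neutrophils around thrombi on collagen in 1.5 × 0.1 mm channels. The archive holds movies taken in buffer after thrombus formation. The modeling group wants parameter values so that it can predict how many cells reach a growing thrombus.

1. Collect new tracks for fitting. Buffer slows neutrophils and abolishes their upstream preference, so the archive would understate both inputs.
2. Load 0.45 mL of hirudinated whole blood plus dead volume, so that the supply outlasts the recording.
3. Deliver 15 µL/min, giving 100 s⁻¹, where upstream crawling is evident.
4. Wait ten minutes, then film twenty more under uninterrupted blood flow, because guidance accompanies ongoing thrombus growth.
5. Fit speeds and step angles from these crawling cells. Do not rescale the archived values, because the washout effect is poorly quantified. A parallel washed channel will show its size.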